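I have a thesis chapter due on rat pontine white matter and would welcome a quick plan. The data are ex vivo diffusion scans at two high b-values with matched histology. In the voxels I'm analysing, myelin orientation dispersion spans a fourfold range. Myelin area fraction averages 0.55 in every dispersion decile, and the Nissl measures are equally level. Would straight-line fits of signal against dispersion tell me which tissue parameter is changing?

Yes, use those fits. Joint regression becomes necessary when myelin thins as fibres spread, since density then leaks into the spherical mean and falsely favours extra-axonal fraction. With area fraction at 0.55 throughout, there is no such trend to remove.

Fit each shell's mean and anisotropy against centred dispersion, taking the intercepts as baseline. Bootstrap the slopes, then score them against the patterns your model predicts when one parameter, or one pair of fractions, changes near that baseline. Include a measured-versus-predicted plot in the chapter to show whether the winner really matches.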